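A hasty reader, seeing macrophages take up coated nanoparticles despite the blocker fucoidan, would dismiss scavenger receptors. Yet saturating fucoidan in serum-free medium can raise the uptake even of bare particles, for unexplained reasons. That gain may cancel a real blockade.

The opposite mistake is possible in neurons. Drugs against T-type calcium channels also flatten the dendritic voltage spike, which should leave other calcium channels less activated. The resulting drop in calcium probably flatters the T-type contribution. These cases need share no mechanism, but in both the blocker changes a second determinant of the signal.

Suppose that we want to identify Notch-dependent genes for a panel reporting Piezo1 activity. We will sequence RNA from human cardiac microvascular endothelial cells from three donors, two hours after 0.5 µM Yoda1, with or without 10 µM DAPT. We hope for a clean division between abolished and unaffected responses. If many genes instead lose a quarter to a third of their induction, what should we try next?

Sorting by sensitivity to one drug groups together everything that depends on any of its actions. The dendrite is the closer match, since DAPT also weakens the initiating event. It reduces Yoda1-evoked calcium entry by something like 30%, a provisional figure with no known mechanism. Any calcium-driven gene could decline, so relaxing the selection threshold might fill the panel with genes unrelated to Notch.

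Such modest losses do not by themselves implicate Notch or γ-secretase. The next experiment should use 5 µM GI254023X, which inhibits ADAM10 and suppresses Notch1 cleavage while leaving calcium entry apparently unchanged. Confirm the block at 30 minutes. In parallel fura-2 wells, integrate the Yoda1 response over a fixed window and calculate each inhibitor's calcium loss as 1 − (area with inhibitor / area with vehicle), without using it as a correction factor. Retain genes whose induction falls when calcium is spared, and set aside those reduced only by DAPT.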